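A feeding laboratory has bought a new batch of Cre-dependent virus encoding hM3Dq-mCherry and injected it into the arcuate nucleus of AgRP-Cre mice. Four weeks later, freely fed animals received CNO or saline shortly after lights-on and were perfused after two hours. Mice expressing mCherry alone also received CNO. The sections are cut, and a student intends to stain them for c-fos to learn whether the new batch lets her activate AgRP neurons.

**1. Start by matching the marker to the receptor's G protein. Does c-fos fit?**

Yes. The receptor is hM3Dq, which couples to Gq. In AgRP neurons, this pathway causes depolarization and strong c-fos induction, so she should stain as intended.

**2. When would the same stain mislead her?**

It would mislead her with a Gs-coupled DREADD. In these cells, Gs can phosphorylate CREB and sustain feeding for days without detectable c-fos induction, so a good batch could look useless. Phosphorylated CREB (pCREB) would then be the primary endpoint. Switching to it here would be a mistake, because Gq activation may leave pCREB at baseline.

**3. How should she score the sections?**

With treatment labels hidden, she should count the mCherry-positive cells in each mouse and calculate the percentage with a c-fos-positive nucleus. She should then compare groups, treating each mouse as one observation. A clear rise over both the saline and mCherry-only controls confirms activation. If there is none, she should check the staining, injection placement, expression and drug.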